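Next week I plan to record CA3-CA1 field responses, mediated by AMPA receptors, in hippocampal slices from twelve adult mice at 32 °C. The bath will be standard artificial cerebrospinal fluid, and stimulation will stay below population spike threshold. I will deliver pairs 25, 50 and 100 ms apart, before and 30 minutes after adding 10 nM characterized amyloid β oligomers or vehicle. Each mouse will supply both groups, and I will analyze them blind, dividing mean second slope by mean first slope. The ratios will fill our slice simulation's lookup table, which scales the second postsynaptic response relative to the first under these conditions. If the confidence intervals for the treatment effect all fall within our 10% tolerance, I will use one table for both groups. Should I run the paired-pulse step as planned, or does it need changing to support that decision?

Your table needs the size of the second response relative to the first, and that is what you are measuring. With inhibition intact, the first pulse can recruit GABAergic currents that affect the second response, and AMPA receptor desensitization might contribute at 25 ms, though labs' results on that are mixed. Those would complicate a claim about release probability, but they belong in a table describing the postsynaptic response in this bath. Blocking them would give you ratios for a different preparation.

The measurement itself is well protected. Staying below spike threshold limits distortion of the slopes, provided that holds for the larger second response too. Dividing the means avoids the inflation that occasional small first responses cause when individual ratios are averaged. Drift over 30 minutes will appear in your vehicle slices, and drawing both groups from each mouse removes much of the variation between animals.

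Will the oligomers reach the slice? Amyloid β sticks to tubing and collects at the surfaces of bubbles, and at 10 nM there is little to spare. Heavy loss between reservoir and chamber would make treated slices resemble vehicle slices and favor a single table. Nothing you describe shows that this happens in your rig, and your table is meant for slices treated in just this way, so the ratios would still describe them. It does mean that 10 nM is the concentration added, and a null result would not establish that 10 nM at the synapse is harmless.

Your decision rule also keeps noise from passing as similarity, because imprecise data give wide intervals that fail the 10% tolerance. I can't tell whether twelve mice will give narrow enough intervals without knowing your variability. If one crosses the limit, you will have left equivalence unresolved, without necessarily showing a difference.

I am confident that the design fits your purpose, though I can't predict the outcome. Run the paired-pulse step as planned, and use one table if the confidence intervals at all three spacings fall within your tolerance.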